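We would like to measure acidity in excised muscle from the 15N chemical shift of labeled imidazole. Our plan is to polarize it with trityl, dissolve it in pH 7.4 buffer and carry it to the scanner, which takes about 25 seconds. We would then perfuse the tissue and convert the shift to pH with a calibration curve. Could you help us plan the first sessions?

Before using tissue, compare neutral transfer with basic transfer followed by neutralization. Ring-15N nicotinamide, in at least one setup, loses its whole signal when moved at neutral pH but keeps it at pH 12–13. Even that finding varies between labs, and nobody should assume base helps imidazole. Its exposed ring nitrogen is simply a reason to test.

Take two samples from one batch. Dissolve about 50 mg of one in 4 mL of pH 13 medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Give the other your neutral buffer, with matching EDTA, volume, route and delay.

At the scanner, neutralize the basic sample, shake vigorously for about 4 seconds and acquire immediately. Start from 10 μL of concentrated HCl per 500 μL, but titrate unpolarized imidazole solution first, since a wrong final pH could bias your tissue reading. Nicotinamide typically loses about 80% at this step, so it could cancel any advantage.

Confirm both pH values and repeat if possible. Keep your buffer if its signal is usable and at least equal. Switch only if base is clearly stronger and leaves enough to locate the peak in muscle.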